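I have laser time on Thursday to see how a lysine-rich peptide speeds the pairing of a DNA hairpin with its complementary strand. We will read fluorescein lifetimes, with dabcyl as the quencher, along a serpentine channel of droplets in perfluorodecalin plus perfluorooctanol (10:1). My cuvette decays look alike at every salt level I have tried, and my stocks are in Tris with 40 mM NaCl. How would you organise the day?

Begin by remaking all aqueous solutions with 150 mM NaCl. Your cuvette result cannot vouch for droplets: in that oil mixture, a hairpin's decay can be distorted at low salt and recover as salt rises. At 40 mM, you risk fitting that distortion as pairing.

Spend the morning comparing droplets against cuvettes for hairpin and duplex, with and without peptide. This matters because 150 mM is only established for one construct. Add more salt to both if needed, confirm that the peptide still binds, and start kinetics when lifetimes and amplitudes match.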